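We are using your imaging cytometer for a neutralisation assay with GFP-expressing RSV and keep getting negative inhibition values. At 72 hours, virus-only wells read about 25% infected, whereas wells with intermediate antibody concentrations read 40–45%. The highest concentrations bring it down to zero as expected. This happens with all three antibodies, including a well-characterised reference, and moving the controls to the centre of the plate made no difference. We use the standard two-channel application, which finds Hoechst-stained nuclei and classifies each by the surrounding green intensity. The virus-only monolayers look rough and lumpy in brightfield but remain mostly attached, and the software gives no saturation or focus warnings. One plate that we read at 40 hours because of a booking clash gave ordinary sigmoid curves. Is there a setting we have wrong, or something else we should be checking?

Your likeliest problem is reading too late. By 72 hours, RSV has probably fused the virus-only monolayers into syncytia. Their clumped nuclei get merged or rejected, and dying syncytia can lose GFP while still attached, so they score as uninfected. Partial neutralisation preserves countable green cells, so those wells score higher.

Check the segmentation overlay in virus-only wells for missed or GFP-negative nuclear clusters, and compare nuclear counts with intermediate-antibody wells. Check too that the green threshold, set against uninfected wells, isn't excluding dim syncytia.

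Next time, read at 24 to 40 hours, or fix then with 4% paraformaldehyde and image whenever convenient. Confirm with a time course that this is at or before your GFP peak. Titrate the virus to stay within the linear range, and reduce the inoculum if you must keep 72 hours.

For the existing images, GFP area alone would miss dark syncytia. Also detect them as Hoechst clusters, using cutoffs that find almost none in uninfected wells, and report them alongside GFP area and nuclear count. I'd still repeat those plates before reporting IC50s.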